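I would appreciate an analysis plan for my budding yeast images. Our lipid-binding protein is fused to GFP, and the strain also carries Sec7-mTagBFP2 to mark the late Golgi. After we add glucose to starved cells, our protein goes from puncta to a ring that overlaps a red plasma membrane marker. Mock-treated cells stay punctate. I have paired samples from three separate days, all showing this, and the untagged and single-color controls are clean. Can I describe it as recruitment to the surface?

Yes, your data support that description of the fusion. A yeast surface ring is particularly suspect when the protein forming it carries mTagBFP2, because many such fusions appear at the plasma membrane sporadically, even without treatment. Those rings need confirmation with another fluorescent protein. Your ring comes from the GFP fusion. The blue tag only marks an internal reference compartment, and your single-color controls exclude bleed-through, so you can proceed with the standard analysis.

1. Code the filenames and define a ring before scoring, so that knowledge of the treatment cannot influence your calls.
2. Score the green channel in a central z-section, using the red marker to locate the membrane. Ignore any blue signal at the surface.
3. Divide cells with rings by all cells scored, for each condition on each day.
4. Plot the three pairs and report the mean difference and its spread, treating days as replicates.

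Show a representative line profile across the cell edge, and state that glucose promotes recruitment of the GFP fusion to the plasma membrane.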